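A high-copy screen is meant to find genes that rescue a yeast defect when present in excess. Sometimes the rescue instead requires a foreign tail acquired from the vector. A detection tag on that end can reproduce the effect, by an unknown mechanism, and falsely confirm that the normal protein suffices.

Crosslinking probes are meant to reveal a compound's RNA targets. A built-in capture tag can collect bystander RNAs and obscure the real one, probably through weak binding by the tag or linker. In either method, a property of the modified molecule gets credited to the original.

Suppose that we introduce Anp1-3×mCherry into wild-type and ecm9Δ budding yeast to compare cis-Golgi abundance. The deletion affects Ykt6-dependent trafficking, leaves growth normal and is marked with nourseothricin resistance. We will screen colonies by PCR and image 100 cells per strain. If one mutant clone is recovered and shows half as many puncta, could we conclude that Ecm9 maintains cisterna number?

Here the modified molecule is Anp1, and its behaviour would be credited to an entire compartment. Tagging probably weakens this wall-building enzyme more than ecm9Δ can tolerate, so a lone clone may have a suppressor or a shortened tag.

Removing or shrinking the attachment addresses the two cases above, but Anp1 is depleted from the ecm9Δ Golgi even when untagged. Cisternae could persist while falling below detection, so the count would not establish their loss. Mnn9 has the same weaknesses. Repeat the comparison as follows.

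1. Use a marker outside the impaired pathway. Start with Yol107w-3×EGFP, which both backgrounds tolerate, and avoid Vrg4, which feeds the same enzymes.
2. Transform both strains in parallel, with SEC7 as a tagging control.
3. Confirm overlap with Anp1 in wild type, and compare with Sec7 in both strains.
4. Measure total and punctate fluorescence before counting.
5. Attribute a remaining difference to Ecm9 only if restoring the gene reverses it.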